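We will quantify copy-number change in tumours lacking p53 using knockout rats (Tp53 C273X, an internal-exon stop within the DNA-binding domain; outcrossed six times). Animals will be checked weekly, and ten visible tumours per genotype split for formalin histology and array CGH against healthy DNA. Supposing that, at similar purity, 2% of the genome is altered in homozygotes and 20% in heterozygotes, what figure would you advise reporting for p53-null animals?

Let's start at the allele and ask whether we really have a null. A stop in an internal exon should send most of the message into nonsense-mediated decay. Any protein that escapes lacks the end of the DNA-binding domain, the main nuclear localisation signal and the tetramerisation domain. To explain a quiet genome, that scarce fragment would need substantial p53 activity, which is implausible.

Next we follow the DNA into a tumour. Homozygous cells start without p53 and can form tumours early, without extensive rearrangement. Heterozygous cells usually have to lose the good allele first, often through chromosomal events, and their tumours emerge later. Both kinds may end up lacking p53, but the 20% belongs to a different history and cannot stand in for null animals.

Then we split the tumour, leave one piece in formalin and extract the other. Stromal DNA comes along and dilutes the signal, but at similar purity it cannot reasonably explain a tenfold gap. On the array, we average across cells and normalise against healthy DNA, leaving behind rare subclonal changes, balanced rearrangements, copy-neutral loss of heterozygosity and uniform genome doubling. Those losses would matter for a claim about total instability, but shared gains and losses survive to our final number.

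So we report 2% for p53-null animals, described as the fraction of the tumour genome with copy-number change detectable by array CGH, alongside tumour type and age. We report the heterozygotes' 20% separately, without pooling, even if their tumours have lost the remaining allele.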